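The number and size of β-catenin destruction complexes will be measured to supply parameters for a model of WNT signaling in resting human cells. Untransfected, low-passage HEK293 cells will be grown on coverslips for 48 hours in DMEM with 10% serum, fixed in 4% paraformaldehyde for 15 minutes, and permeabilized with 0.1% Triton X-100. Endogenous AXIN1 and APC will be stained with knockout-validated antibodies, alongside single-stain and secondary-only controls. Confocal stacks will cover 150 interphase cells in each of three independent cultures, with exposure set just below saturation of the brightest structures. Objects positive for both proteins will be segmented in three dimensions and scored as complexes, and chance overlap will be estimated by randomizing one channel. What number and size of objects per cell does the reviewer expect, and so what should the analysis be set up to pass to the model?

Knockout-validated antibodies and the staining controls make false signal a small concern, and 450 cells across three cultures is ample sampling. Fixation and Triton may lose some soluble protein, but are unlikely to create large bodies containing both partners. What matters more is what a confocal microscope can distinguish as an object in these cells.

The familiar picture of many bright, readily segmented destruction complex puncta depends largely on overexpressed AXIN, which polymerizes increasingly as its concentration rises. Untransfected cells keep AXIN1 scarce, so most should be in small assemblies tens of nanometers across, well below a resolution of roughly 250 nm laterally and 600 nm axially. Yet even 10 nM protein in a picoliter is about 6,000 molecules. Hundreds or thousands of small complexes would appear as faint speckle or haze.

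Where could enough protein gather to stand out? One such place has been found experimentally in HEK293, though the evidence is limited, and could not be predicted from these concentrations. The line constitutively expresses adenoviral E1B-55k, which can collect AXIN1 and APC into a body beside the nucleus without any transfection. Segmentation may then return roughly one object per cell, 1 to 4 µm wide, and discard the haze. Randomizing one channel would confirm the overlap, and the model would assign all β-catenin destruction to a viral aggregate whose activity is unknown.

Some laboratories see mostly diffuse staining instead, and position alone cannot identify the body, so an E1B-55k co-stain is needed to establish what these cells contain. Double-positive objects touching a filled, three-dimensional E1B-55k mask should be tallied as aggregates and withheld from the model, with thresholds for fainter objects set afterward. Because sequestration could also deplete the rest of the cytoplasm, the measurement should be repeated in a human line with intact WNT signaling and no E1B-55k.

The analysis should pass on only the counts and upper size limits of candidate foci that hold up in that line, alongside a dispersed pool whose complex number and size remain unmeasured.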